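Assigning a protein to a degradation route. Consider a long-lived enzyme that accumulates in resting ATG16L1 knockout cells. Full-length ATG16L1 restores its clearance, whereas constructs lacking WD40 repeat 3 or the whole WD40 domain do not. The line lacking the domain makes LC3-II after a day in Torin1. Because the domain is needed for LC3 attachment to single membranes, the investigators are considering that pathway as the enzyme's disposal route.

Assigning the enzyme to a single-membrane pathway now could misdirect the whole project, because both mutants may also impair canonical autophagy. The repeat deletion is the more severe. Disrupting the closed propeller leaves essentially no lipidation and can block FIP200 from binding a site that is still there. Complete removal allows induced lipidation, often hours late, while basal degradation can stay near knockout levels. A Torin1 endpoint therefore cannot vouch for resting cells.

First test basal turnover. Label proteins with azidohomoalanine for 18 hours, allow a two-hour chase, and quantify what remains 12 hours afterward. Compare untreated lines with one another without scaling each to its own control. Knockout-like retention means that a general defect could explain the enzyme's accumulation.

Then measure enzyme clearance in an expression-matched K490A line, which separates the pathways more cleanly. Restored clearance favors canonical autophagy. Failed clearance, despite normal basal turnover and early induced flux, supports single-membrane involvement.

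Other laboratories have found little canonical defect after domain removal, so determine its size in these cells before assigning a route.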